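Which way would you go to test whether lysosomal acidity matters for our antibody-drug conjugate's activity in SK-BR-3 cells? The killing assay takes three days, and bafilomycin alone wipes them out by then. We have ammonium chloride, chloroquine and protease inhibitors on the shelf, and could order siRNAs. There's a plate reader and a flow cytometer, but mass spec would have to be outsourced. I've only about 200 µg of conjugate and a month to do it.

I'd shorten the assay so that you can use bafilomycin, then confirm with ammonium chloride in the killing assay.

1. In week one, find tolerated doses, trying 2 to 50 nM bafilomycin for 24 hours and 2.5 to 20 mM ammonium chloride for 72 hours. Keep those that suppress LysoTracker staining with about 80% viability.
2. Pretreat for an hour, add conjugate with the inhibitor still present, and run flow at 20 to 24 hours. Measure phospho-histone H3 for a tubulin payload or gamma-H2AX for a DNA-damaging one.
3. Run three-day dose responses with and without ammonium chloride, normalising each to its inhibitor-only control. Eight threefold dilutions from 3 µg/mL in triplicate use under 2 µg per curve.
4. Include free payload, or a permeable analogue, in both assays. Protection against the conjugate alone implicates acidification, whereas protection against both suggests slowed growth or another downstream effect.
5. Add E-64d at 10 µM to test cathepsin involvement, although non-cleavable conjugates may respond only partly.

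Check uptake with labelled parent antibody, since raising the pH also alters trafficking. Avoid inhibitor washout, because internalised conjugate gets processed once acidity returns.

If ammonium chloride proves toxic, try 5 to 10 µM chloroquine. I'd skip mass spec and keep siRNA as a last resort, since V-ATPase knockdown may also kill the cells.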